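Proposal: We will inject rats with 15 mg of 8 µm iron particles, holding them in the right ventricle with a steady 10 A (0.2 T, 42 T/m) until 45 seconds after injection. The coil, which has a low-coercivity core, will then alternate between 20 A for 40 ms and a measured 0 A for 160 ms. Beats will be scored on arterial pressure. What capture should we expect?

Review: Magnetic interference with the ECG is the obvious objection, but it doesn't apply when beats are scored on pressure.

I paused longer over "holding", since restraining an object can stop it from delivering an impact. A holding current nearly eliminates this kind of pacing, probably because the particles cannot loosen and hit the wall afresh. For that to happen, however, the pull has to persist between pulses. Your steady current ends before pacing starts. Thereafter the current is off for most of each cycle, and the core keeps little magnetism, so the particles are released.

Expect capture in most rats, lasting roughly 4–20 seconds and then fading, probably through washout. That brief run is normal for the method. Go ahead as written, with steady collection followed by 40 ms pulses and 160 ms at zero.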